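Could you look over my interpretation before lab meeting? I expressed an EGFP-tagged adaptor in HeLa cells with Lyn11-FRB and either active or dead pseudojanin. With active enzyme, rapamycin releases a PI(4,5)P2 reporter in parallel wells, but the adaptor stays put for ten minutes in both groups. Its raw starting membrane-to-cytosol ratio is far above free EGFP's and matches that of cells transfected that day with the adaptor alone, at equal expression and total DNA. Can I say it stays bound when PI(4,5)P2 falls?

Yes, go ahead with your usual analysis. A flat trace can mislead when Lyn11-FRB has already displaced the protein before rapamycin, a loss that dead-enzyme controls share and normalization erases. Your adaptor starts equally enriched with and without the anchor, and has plenty of room to fall, so that has not happened here.

Divide each cell's trace by its pre-rapamycin mean, compare active with dead enzyme across independent transfections, and show the reporter alongside. Report that the adaptor is retained at the membrane through ten minutes of acute PI(4,5)P2 depletion.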